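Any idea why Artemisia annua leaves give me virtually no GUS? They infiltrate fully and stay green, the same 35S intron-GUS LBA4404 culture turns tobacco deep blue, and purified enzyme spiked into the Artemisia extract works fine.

My best bet is that LBA4404 is delivering very little T-DNA to Artemisia. The tobacco result clears your construct and culture, the spike argues against an inhibitor in the extract, and green leaves make a strong necrotic response unlikely. Full infiltration only shows that the bacteria got in. Strain performance depends on the host, and LBA4404 can work well in tobacco or cotton yet give almost nothing in A. annua leaves.

I would move the same plasmid into EHA105 first, with GV3101 or AGL1 as alternatives, checking that your selection marker suits the strain. Compare them with LBA4404 side by side, since the best strain for your plants isn't certain. Resuspend at OD600 0.5 to 0.8 in 10 mM MES at pH 5.6, 10 mM magnesium chloride and 150 to 200 µM acetosyringone, and leave for two to three hours. Keep the plants at about 22 °C, dark and humid for the first night, and sample at days two, four and six.

Leaf age is the next suspect, as older leaves are often much less receptive. Include the first true leaves of seedlings about two weeks old alongside your usual material, with six or so plants per combination and tobacco as the positive control.

Less likely, the DNA arrives but expression is weak or silenced. The 35S promoter does work in A. annua, so I would try co-infiltrating p19 before changing to a ubiquitin promoter. A clear gain with p19 points to silencing, whereas a gain from strain or leaf age points to delivery. RT-PCR across the intron is a useful check too, since spliced transcript shows that T-DNA reached plant nuclei.

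If you're scoring mainly by staining, run a MUG assay on the same leaves, because X-Gluc can penetrate poorly. Activity without blue means you should cut the leaves, prefix in cold 90% acetone and vacuum in the stain with 0.1% Triton X-100.

Should everything stay near background, use Artemisia protoplasts or bombardment, which bypass Agrobacterium, or N. benthamiana if the question doesn't need the native host.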